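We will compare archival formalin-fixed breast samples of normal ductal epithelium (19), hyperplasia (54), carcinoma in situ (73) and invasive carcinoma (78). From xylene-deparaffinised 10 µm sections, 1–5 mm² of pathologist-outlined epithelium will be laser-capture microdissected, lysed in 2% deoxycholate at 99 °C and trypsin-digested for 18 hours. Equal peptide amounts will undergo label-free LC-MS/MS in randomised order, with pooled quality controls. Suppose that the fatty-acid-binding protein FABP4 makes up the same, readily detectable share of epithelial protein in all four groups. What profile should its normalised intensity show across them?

Your dissections should supply enough material. An area of 1–5 mm² at 10 µm is 10–50 nL of tissue, or roughly 1–5 µg of protein, against the few hundred nanograms usually injected. The smallest samples leave little spare, but equal peptide loading removes differences in yield, and a readily detectable protein should stay in range.

The main concern is neighbouring fat, because FABP4 is very abundant in adipocytes and xylene removes their lipid while leaving fixed protein behind. As rough figures, suppose FABP4 is 2% of adipocyte protein and 0.01% of epithelial protein. An adipocyte contribution of 0.5% of the captured protein would then double the signal. However, fat holds perhaps a tenth to a twentieth as much protein per area, so this would require about 5–10% of the captured area to be fat. That is easy to reach by scraping sections, but unlikely with outlined laser capture. Adipocytes are conspicuous, and normal ducts are usually separated from them by a fibrous cuff much wider than the few micrometres of cutting error. Tumour infiltrating fat, or containing FABP4-positive capillaries, could still give occasional high values.

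Stromal dilution could also differ between groups, since thin normal ducts have more edge per area than solid lesions. An extra 2–3 µm along a 20 µm epithelial ribbon adds roughly 10–15% to the area, much of it poorly extracted collagen. That would lower FABP4's share only slightly, probably within the scatter between archival blocks.

I would expect an essentially flat profile across normal epithelium, hyperplasia, carcinoma in situ and invasive carcinoma, with group ratios near one and the least precise estimate in the 19 normal samples. If individual samples stand out, check perilipin-1 and endothelial markers in the same data, along with the capture images.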